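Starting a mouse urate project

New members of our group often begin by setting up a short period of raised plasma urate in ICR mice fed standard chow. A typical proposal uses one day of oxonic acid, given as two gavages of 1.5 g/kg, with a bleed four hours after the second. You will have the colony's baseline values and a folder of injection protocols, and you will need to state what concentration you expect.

Oral oxonic acid on this schedule, even continued for three days, can leave ICR plasma urate near saline levels at four hours.

1. Predict little change. Do not scale from injections, because route alters exposure.
2. Choose a candidate for raising urate. Adding 1.5 g/kg inosine per dose supplies a precursor but yields only about 120 µM. Oral inhibitor alone, 250 mg/kg daily for seven days, can work in Kunming mice, but requires checking for kidney injury.
3. Always pilot, because the evidence is sparse and other laboratories' results conflict. Sample saline and inhibitor groups at one, two, four and eight hours to reveal transient peaks.
4. When using inosine, add combination and inosine-only groups. Inhibitor alone provides the background, while inosine alone reveals precursor effects.
5. Calibrate from below baseline to about 300 µM so that controls are measurable. Use fresh 0.5 mg/mL stock, because concentrated refrigerated stocks can crystallize.
6. Dilute plasma immediately in ice-cold 5% perchloric acid and assay within a day to limit changes after collection.
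7. Measure any target tissue directly, because it may not follow plasma.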